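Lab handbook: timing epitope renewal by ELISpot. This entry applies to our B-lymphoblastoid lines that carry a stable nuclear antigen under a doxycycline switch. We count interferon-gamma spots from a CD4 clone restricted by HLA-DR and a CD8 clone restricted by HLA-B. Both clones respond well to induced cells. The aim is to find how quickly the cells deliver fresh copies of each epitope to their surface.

1. Use cells whose presentation has already plateaued. Timing from doxycycline addition includes protein accumulation, which can delay class II recognition by days.
2. Wash in PBS, then suspend in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for **20 minutes on ice**. Class II is considered resistant to brief acid washes, but this treatment can erase recognition of both classes while leaving cells alive.
3. Neutralise with excess complete medium, wash repeatedly and reculture beside untreated cells, which provide the reference.
4. Sample immediately, through the first day and over several more. Fix in 1% paraformaldehyde, quench in 0.2 M glycine (10 minutes each) and wash, so that renewal cannot continue on the plate.
5. Titrate peptide and T cells, because saturated wells conceal differences.
6. Subtract antigen-negative counts from both groups, then divide stripped by untreated. Adjust the exposure unless this ratio starts near zero.
7. Confirm viability and a response to peptide-pulsed stripped cells, since damage also eliminates spots. Few epitopes have been tested, so check each new one.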